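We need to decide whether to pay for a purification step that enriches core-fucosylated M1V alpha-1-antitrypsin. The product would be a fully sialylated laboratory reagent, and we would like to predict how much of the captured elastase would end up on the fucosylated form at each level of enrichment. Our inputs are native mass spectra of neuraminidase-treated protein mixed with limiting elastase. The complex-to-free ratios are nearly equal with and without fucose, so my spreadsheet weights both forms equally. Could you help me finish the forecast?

Replace the equal weights before making the decision. They describe desialylated M1V, whereas your product keeps its sialic acids. Core fucose appears to favor elastase capture through those glycan tips, so neuraminidase removes the advantage without removing the fucose. Your spreadsheet probably understates the fucosylated form's contribution.

Measure untreated and completely digested aliquots side by side, using the same substoichiometric elastase dose in at least three independent experiments. For resolved M1V pairs 146 Da apart, obtain R = complex intensity/free inhibitor intensity and F = R(monofucosylated)/R(non-fucosylated).

Put the untreated F into the forecast. Within a pair, the fucosylated share of complex is pF/(pF + 1 − p), where p is the fucosylated share of the remaining free inhibitor. When little inhibitor is consumed, the starting share approximates p. Carry the uncertainty in F through the calculation.

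This predicts competition under your assay conditions, not an equilibrium affinity or a gain in total inhibitory capacity. Test a small enriched batch, undigested, before buying, and repeat the comparison if your source variant changes.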